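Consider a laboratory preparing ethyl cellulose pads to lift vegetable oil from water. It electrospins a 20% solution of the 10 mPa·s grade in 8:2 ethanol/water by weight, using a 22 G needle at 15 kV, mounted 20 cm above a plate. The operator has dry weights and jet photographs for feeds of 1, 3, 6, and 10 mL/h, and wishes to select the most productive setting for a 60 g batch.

Such records usually arise from increasing the feed until the jet falters and then stopping. They therefore omit a stable regime at 100–150 mL/h, beyond the unstable range. There the cone retreats inside the needle and feeds a broad, continuous jet. Although wet deposits might be expected, the product consists of porous microfibers without beads, more even than those made at 1 mL/h. The likely explanation is that rapid delivery prevents drying at the tip, while evaporation of ethanol precipitates the polymer in flight.

To locate this regime, ground the plate, work in a fume hood, and confirm that the pump will not stall. Extend the series to 30, 60, 100, and 150 mL/h regardless of intermittent jetting. Weigh vacuum-dried ten-minute samples and inspect them by electron microscopy. Adopt the highest feed that reproducibly yields steady spinning and distinct, unbeaded fibers. The batch should then take hours instead of weeks.

The resulting mats are weaker, and the regime cannot supply solid fibers or nanofibers. Its boundaries rest on one formulation and apparatus and require local confirmation.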